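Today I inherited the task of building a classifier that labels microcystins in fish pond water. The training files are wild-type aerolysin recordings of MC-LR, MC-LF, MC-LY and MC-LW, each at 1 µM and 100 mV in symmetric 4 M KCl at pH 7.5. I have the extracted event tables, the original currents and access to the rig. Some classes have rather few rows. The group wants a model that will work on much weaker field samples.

It is tempting to oversample the small classes, but why are they small at such a high dose? Aerolysin is very good at catching these peptides, and each stays a long while. At 1 µM I should expect double-level blockades and long stretches without recovery. A model trained on those would learn features of overload that dilute pond water won't share. Reweighting cannot repair that.

I'll look through the original currents for steps and stalls, then record fresh training data. MC-LR and MC-LF go in at 50 nM, and MC-LY and MC-LW at 25 nM or below. Everything, including the later pond samples, will run at 160 mV, since the three hydrophobic congeners leave too slowly at 100 mV. The exact overload thresholds are uncertain, so I'll dilute further if events still fail to show one level and a return to baseline.

For each class I want over 500 events from at least three pores. My main feature will be percentage blockade, 100 × (open current − blocked current)/open current, because dwell times overlap. Pond water may shift the peaks, so I'll confirm labels by spiking standards one at a time.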